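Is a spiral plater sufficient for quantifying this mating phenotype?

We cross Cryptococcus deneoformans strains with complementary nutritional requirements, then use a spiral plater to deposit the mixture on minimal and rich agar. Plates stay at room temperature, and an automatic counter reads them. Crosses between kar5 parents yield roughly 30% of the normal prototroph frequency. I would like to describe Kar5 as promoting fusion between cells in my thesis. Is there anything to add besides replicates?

Add a direct observation of fusion. Selecting prototrophs has the same limitation as selecting with two drugs: the count is the number of fusions multiplied by the share that grow into colonies. Replicates cannot separate those factors.

You might expect complementing nuclei to support growth without ever merging, since this fungus can form dikaryons. However, its nuclei often merge early, and preventing that can compromise outgrowth. Under drug selection, expect loss of KAR5 to cost about two thirds to three quarters of the colonies despite normal cell fusion. Room temperature does not remove the effect.

Here is how I would proceed.

First, give the parents different nuclear colors and inspect young fusion products to establish when karyogamy happens in your strains. Insist on both colors within one nucleus, as a lone nucleus could come from unisexual growth.

Next, set up wild type by wild type, mutant by wild type, and mutant by mutant on the same day. One mutant parent can be enough for the full drop. Include a three- to fourfold heavier deposit for mutant crosses, and tune it with trial dilutions.

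For each cross, divide the minimal-agar count by the rich-agar count, correcting for dilution and deposited volume. Express this relative to wild type and call it R.

Then do the experiment on which your claim depends. Make one parent fluorescent, wait 24 hours after mixing, and find about 100 pairs linked by conjugation tubes. The proportion with fluorescence in both partners, relative to wild type, is F. A cross between two prm1 parents makes a useful fusion-defective control.

Write "fusion defect" only if F is low. If F is normal, write "reduced recovery after fusion", with R/F as approximate relative outgrowth, provided that pairing is equally frequent.

Finally, check for a buildup of products with separate nuclei and track their growth. The expected ratios come from few backgrounds and may shift with nutritional selection, and Kar5 could have additional roles.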